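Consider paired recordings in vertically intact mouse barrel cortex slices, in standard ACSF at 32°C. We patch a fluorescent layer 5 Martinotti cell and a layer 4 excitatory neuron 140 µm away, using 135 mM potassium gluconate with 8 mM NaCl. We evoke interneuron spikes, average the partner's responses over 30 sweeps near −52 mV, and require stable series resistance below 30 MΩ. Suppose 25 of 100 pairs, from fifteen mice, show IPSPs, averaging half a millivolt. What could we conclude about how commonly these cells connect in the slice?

With 8 mM chloride inside and roughly 130 mM outside, we expect chloride to reverse near −73 mV, leaving about 20 mV of driving force at a membrane potential of −52 mV. Could that hide enough weak synapses to mislead us? It would require many connections to fall below the noise in our averages. Averaging 30 sweeps reduces noise about 5.5-fold, so a rough single-sweep noise of 0.2 mV becomes about 0.04 mV, and IPSPs of around 0.1 mV should be visible. Our detected responses average five times that size under the same driving force. We might miss an occasional very weak or distal contact, but that is unlikely to change the picture.

We can therefore conclude that layer 5 Martinotti cells commonly inhibit layer 4 excitatory neurons at this separation, connecting in about one pair in four. The 95% confidence interval is roughly 17–34%, or somewhat wider if connectivity varies among the fifteen mice, and we would report 25% as the connection probability in the slice.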